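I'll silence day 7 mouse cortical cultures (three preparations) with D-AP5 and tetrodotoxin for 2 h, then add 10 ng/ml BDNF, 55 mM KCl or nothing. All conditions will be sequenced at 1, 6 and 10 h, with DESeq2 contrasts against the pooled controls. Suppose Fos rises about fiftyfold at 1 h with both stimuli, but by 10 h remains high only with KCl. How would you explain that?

My first thought is that the two stimuli last for different lengths of time inside the cell. Fos mRNA has a half-life of tens of minutes, so a high level at 10 h implies continuing transcription or marked stabilisation. If that reading turned out wrong despite normal-looking controls, where would I have been misled?

I would look first at the pooling, which hides any drift as the controls spend longer in the blockers. But Fos should already be low after two hours of silencing, and drift of perhaps twofold is small beside a fiftyfold induction. More decisively, both 10 h samples are compared with the same pool, so its value cancels when I compare KCl with BDNF. Drift could matter for weakly regulated genes, but it cannot create this difference.

I would also wonder whether ten hours in high potassium injures the cells, since stress induces Fos and untreated controls would not reveal it. To explain the result, injury would have to take over as the main driver. Young cortical cultures generally tolerate this treatment over hours, especially with NMDA receptors blocked, and depolarisation already supplies a sufficient cause. I would take injury seriously only with deteriorating morphology or a broad stress signature in the reads.

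So I would explain it as sustained versus adapting signalling. KCl holds the membrane depolarised regardless of tetrodotoxin and D-AP5, allowing continued calcium entry through L-type channels to drive CaM kinase, CREB and Fos transcription. BDNF produces a strong burst through TrkB and ERK, which wanes as receptors are internalised and downregulated, feedback inhibitors such as the DUSP phosphatases accumulate, and possibly ligand is depleted. The blockers also prevent BDNF from recruiting network firing to prolong the response, so the short-lived message decays. If I wanted to confirm this, adding nimodipine late in the KCl treatment should bring Fos down within an hour or two.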